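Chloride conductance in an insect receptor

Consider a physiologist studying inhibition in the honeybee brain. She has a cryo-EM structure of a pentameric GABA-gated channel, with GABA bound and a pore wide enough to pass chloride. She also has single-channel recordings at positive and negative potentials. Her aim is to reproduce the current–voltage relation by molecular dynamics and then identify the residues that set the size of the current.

Current depends on the whole ion pathway, including the lateral portals of the extracellular domain. These may be constricted in an otherwise open structure. The customary restraint to experimental coordinates preserves the constriction and can greatly reduce entry from outside. For chloride, that means too little outward current.

The protein should therefore relax before it is restrained. Hold the backbone at 5 kcal/mol/Å² for 5 ns, release it over 20 ns, and equilibrate for 25 ns. Then comes the essential stage: about four 1 µs simulations with a free backbone, no voltage and weakly tethered GABA. Short runs miss the slow rearrangement.

After domain RMSDs, hydration and pathway radii reach plateaus, select at least two representative frames with wet pores. Only then apply voltage, holding each backbone to its selected frame at the original strength. Divide net transferred charge by time and fit each polarity separately.

This procedure rests on a single cation-channel mutant and may correct only part of the error. For an anion channel, test it against both the recordings and an unrelaxed control before interpreting individual residues.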